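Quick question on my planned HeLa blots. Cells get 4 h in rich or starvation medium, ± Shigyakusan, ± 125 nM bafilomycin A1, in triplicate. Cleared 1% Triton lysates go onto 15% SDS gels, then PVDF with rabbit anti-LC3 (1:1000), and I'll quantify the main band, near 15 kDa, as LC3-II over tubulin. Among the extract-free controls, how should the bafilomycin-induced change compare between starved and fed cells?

The LC3-II level reflects a balance between lipidation and lysosomal destruction. Starvation inhibits mTORC1 and speeds autophagosome formation, but also increases delivery of LC3-II to lysosomes, so starvation alone may leave the band stronger, unchanged or weaker. Bafilomycin at 125 nM for four hours should largely block degradation, allowing the extra production to appear as accumulation.

One concern is whether the main band is really LC3-I. That form usually runs at about 16 to 18 kDa and LC3-II at about 14 to 16 kDa, so size alone is imperfect evidence. However, a 15% gel normally separates them, PVDF retains LC3-II well, and many LC3 antibodies favour the lipidated form. A dominant LC3-II band with faint LC3-I is therefore unremarkable in HeLa cells. The design also checks the assignment, since LC3-II should strengthen markedly with bafilomycin whereas LC3-I should not. Misidentification is unlikely to survive that comparison, and a longer exposure should reveal the upper band.

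Clearing a Triton lysate could also discard some LC3-II associated with insoluble p62 aggregates. To erase the expected difference, this would have to remove much of the newly accumulated pool selectively from starved cells. Triton at 1% solubilises most autophagosomal membrane, so such a loss is unlikely after a short treatment.

Bafilomycin should therefore raise LC3-II over tubulin in both media, with a larger rise in starved cells. Fed HeLa cells have appreciable basal autophagy and should show a clear increase, while starvation plus bafilomycin will probably give the strongest band. Compare the bafilomycin-minus-vehicle difference within each medium, using unsaturated exposures on the same blot. A larger difference under starvation indicates increased autophagic flux.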